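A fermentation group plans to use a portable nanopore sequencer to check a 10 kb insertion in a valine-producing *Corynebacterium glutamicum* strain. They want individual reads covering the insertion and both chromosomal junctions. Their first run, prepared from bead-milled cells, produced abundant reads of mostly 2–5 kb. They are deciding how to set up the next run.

The cells were bead-milled, which can shear DNA to 2–8 kb. A pore reads only the molecule it receives, so spanning 10 kb requires gentler lysis. Detergents alone fail against this envelope, so they need assistance. Zymolyase contains protease besides glucanase, which plausibly explains its usefulness without yeast glucan.

Therefore, suspend a 25 ml culture's pellet in 2 ml containing 30 units of Zymolyase 100T, 2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Incubate at 50°C for 30 minutes, then 37°C for 3 hours. Purify gently and, since evidence is limited, verify roughly 20 kb by gel.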